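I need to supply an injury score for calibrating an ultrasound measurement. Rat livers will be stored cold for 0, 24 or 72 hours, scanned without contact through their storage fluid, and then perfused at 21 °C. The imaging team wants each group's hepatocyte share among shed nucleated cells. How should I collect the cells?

A probe pressing cells loose would be the natural worry, but nothing will touch the tissue during scanning.

The open issue is that shedding unfolds over time, so choosing when to collect also chooses which cells count. If injury affects their survival or their time of departure, a reference scale can fold back on itself.

The convenient first effluent would do just that. Its hepatocyte share is around eightfold lower at 72 hours than at 24, maybe from lysis, maybe from slow detachment. A scan that tracked injury faithfully would appear to fail.

I need the intact hepatocytes that the worst livers release later, so I'll use perfusate pooled over the whole recirculation. I'll divert 100 ml, recirculate about 400 ml for three hours with unchanged pressure limits, and collect it mixed, before flushing. Within an hour I'll spin at 200 g and stain, then report group shares and counts of ASGR1-positive cells lacking CD45 and SE1.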